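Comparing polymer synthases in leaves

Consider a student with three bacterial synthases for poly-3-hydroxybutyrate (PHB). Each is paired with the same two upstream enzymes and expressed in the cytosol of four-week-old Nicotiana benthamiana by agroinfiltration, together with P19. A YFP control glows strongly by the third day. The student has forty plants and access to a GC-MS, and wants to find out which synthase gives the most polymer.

Allow about two weeks. PHB gathers slowly in the cytosol, so sampling at the fluorescence peak, though tempting as a way to avoid toxicity, can make all three synthases look dead. Assign ten plants to each synthase and ten to a pathway-free control. Outline the infiltrated zones, deliver identical, freshly grown mixtures to them on day 5, and harvest on day 13. Rank yields only when a reference synthase clears both background and the quantification limit. The best harvest day is unknown, so move it forward only if a pilot finds measurable polymer sooner.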